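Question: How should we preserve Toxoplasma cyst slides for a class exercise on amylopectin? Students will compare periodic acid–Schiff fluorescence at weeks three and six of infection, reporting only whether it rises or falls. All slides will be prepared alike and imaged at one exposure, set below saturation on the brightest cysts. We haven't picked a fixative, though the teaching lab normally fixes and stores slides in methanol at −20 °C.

Best answer: Clipping of bright cysts is the obvious concern, and your exposure setting already prevents it.

Preservation can also alter how brightly a given amount of material stains. Methanol fixation and storage do mute these cysts, for unknown reasons, compared with 30 minutes in 4% paraformaldehyde and storage in buffered saline at 4 °C. That misleads anyone who reads amounts from borrowed thresholds or compares across methods.

Your students, however, will report only a direction among identically treated slides, and trends across infection survive methanol. The images may be dimmer, but the answer will be the same. Use the lab's normal methanol routine for both time points.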